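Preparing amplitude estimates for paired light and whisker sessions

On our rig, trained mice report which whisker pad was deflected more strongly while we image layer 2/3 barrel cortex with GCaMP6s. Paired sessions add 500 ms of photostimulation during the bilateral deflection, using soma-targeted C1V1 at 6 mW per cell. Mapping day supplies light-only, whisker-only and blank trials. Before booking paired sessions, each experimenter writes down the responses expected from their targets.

The usual approach applies one inhibitory discount to all targets. Its flaw is that net suppression largely spares the cells that the whiskers drive well, so their estimates come out too low by the whole discount.

1. Classify targets on held-out trials, so that selection noise does not bias amplitudes. Use the area under the ROC curve (AUC) between sides for preference, and 2 × AUC − 1 between stimulus and blank for responsiveness.

2. Average the light-only response, P, and whisker-only response, S, within each class. Pooled means mostly reflect untuned cells, which tend to dominate even carefully chosen ensembles.

3. Write down P + S for well-driven, contralateral-preferring targets, because their responses add on average. This step matters most. With P = 0.32 and S = 0.18, enter 0.50.

4. Write down P + S − D for untuned and ipsilateral-preferring targets, because they carry the shortfall. Start with D = 0.1 ΔF/F. With P = 0.32 and S = 0.02, enter 0.24.

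5. Pilot light, whisker, paired and blank trials in interleaved order, since the default rests on thin evidence. Obtain D = P + S − C per group and session, where C is the paired response.

6. Book generously, because only about one cell in seven prefers the contralateral side, and fewer also respond strongly to light. Pending the pilot, calculate power with a standard deviation for D of 0.07–0.11 across groups, including a case with smaller D.

7. Plot D against responsiveness to confirm that it approaches zero at high scores. Plot C − P against responsive non-targets' sensory responses across sessions to confirm that stronger network activity accompanies more suppression. Photostimulation trims those neighbours' responses by roughly a fifth, so do not treat them as untouched.

8. Recalibrate after changing indicator, power, timing or area, or when network responses are weak, as D may shift. Report additivity as a property of fluorescence, since it proves neither linear spiking nor freedom from inhibition.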